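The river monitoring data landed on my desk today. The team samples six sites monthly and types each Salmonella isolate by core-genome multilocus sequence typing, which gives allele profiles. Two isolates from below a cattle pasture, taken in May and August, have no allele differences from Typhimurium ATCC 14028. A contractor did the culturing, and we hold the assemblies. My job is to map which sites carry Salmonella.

I could erase both points as stray positive controls, but I might be erasing real pollution. This control strain has descendants in rivers and livestock that can match laboratory stocks exactly. Counting core alleles separates them no better than counting core nucleotide differences does.

What I need most is the contractor's bench history. Do they keep 14028, and was it in use on either processing date? The same questions go to anyone else who handled the samples. Its absence would make contamination unlikely, while side-by-side handling would raise my suspicion.

The profiles leave out accessory DNA, so I will compare the full assemblies with the reference, removing contaminant and sequencing-control sequences first. Engineered transposons point to a laboratory, and newly gained natural plasmids or prophages lean towards the field. Finding neither is usual and leaves the question open.

Then I will look for matching isolates from laboratories that do not use the strain, confirm their origins with the submitters, and send fresh water to an independent laboratory. Both points stay on the map, marked as unresolved. Their similarity alone does not show that they share a source.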